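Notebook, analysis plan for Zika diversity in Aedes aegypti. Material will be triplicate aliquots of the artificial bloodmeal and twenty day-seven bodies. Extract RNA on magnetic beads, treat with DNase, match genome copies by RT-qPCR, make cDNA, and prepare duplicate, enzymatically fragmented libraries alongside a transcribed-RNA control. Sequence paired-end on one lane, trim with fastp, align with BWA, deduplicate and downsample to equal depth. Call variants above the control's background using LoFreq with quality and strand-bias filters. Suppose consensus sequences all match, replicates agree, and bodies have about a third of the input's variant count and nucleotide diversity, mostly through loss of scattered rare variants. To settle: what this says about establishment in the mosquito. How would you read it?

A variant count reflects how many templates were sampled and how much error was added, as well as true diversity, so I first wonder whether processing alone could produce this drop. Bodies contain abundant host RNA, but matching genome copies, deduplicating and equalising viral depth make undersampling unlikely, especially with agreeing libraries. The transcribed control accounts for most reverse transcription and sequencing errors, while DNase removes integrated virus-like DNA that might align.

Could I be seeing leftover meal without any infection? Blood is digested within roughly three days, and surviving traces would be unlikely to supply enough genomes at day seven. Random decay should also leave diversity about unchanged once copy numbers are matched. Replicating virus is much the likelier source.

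The bodies seem sound, then, but were the missing variants ever really in the input? That RNA came out of blood, an exposure shared by neither the transcript nor the newly made genomes in the bodies. Blood is rich in haem iron, which can promote oxidation, and guanine is the most vulnerable base. Its oxidised form can pair with adenine during reverse transcription and be read as a confident G>U change on both strands. Triplicates of one meal would share that exposure, so their agreement does not exclude it. The result would be many scattered rare variants under an unchanged consensus, and their absence from bodies would mimic a bottleneck or purifying selection.

I cannot tell whether this happened, but it would leave a signature. I would first tabulate all twelve substitution types in meal and bodies, keeping G>U separate from C>A. Comparable spectra would support real narrowing. If the meal alone has excess G>U, I would sequence the blood-free stock and use that baseline before concluding anything about establishment.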